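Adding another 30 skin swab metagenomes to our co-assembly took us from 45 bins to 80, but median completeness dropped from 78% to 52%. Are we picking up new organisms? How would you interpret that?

You may be picking up some, but I would expect a mixture of partial new genomes and old ones that have split. Bin counts and the median can't separate these, because adding 35 poor bins lowers the median even if the original 45 are untouched.

Compare the two sets with skani or dRep, using about 95% ANI and checking the aligned fraction:

1. If the old genomes are intact and the extra bins match none of them, you have probably gained organisms with too little coverage to finish. Keep them, and sequence their richest samples more deeply if they matter.
2. If several new bins cover different parts of one old genome, it has split. Strain mixing between people is common on skin and fragments assemblies, so assemble by person and dereplicate. If the contigs are still long, shallow swabs may be adding coverage noise, so rebin with those samples pooled by similarity or omitted. This doesn't always help, so check whether the split genomes rejoin.
3. If the extra bins occur mainly in blanks or one extraction batch, suspect reagent contaminants. Also check for human sequence and Malassezia, which score poorly on bacterial markers.

Judge the runs by the number of distinct species above 50% and 90% completeness, with contamination below 10% and 5% respectively. You can keep the best genome per species from either run, so nothing already recovered is lost.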